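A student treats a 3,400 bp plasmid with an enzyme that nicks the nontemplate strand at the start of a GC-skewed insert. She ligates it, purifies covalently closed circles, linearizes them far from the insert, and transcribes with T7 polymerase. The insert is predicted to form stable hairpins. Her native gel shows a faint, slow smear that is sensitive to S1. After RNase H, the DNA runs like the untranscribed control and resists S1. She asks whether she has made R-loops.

**1. What would a hasty interpretation get wrong?**

It would predict extra cleavage after RNase H and declare her experiment a failure. That prediction belongs to R-loops starting at an open nontemplate nick. There, the displaced strand can peel away and pair with itself, so digesting the RNA uncovers template DNA. S1 then yields a fragment ending at the nick and a downstream smear.

**2. Which fact determines what she should expect?**

She transcribed DNA prepared from covalently closed circles. Ligation had already sealed the nick, so the displaced strand was continuous and held by duplex on both sides. Predicted hairpins do not supply a free end. Once the RNA is gone, the two DNA strands should pair again and lose their S1 sensitivity.

**3. How should she finish the analysis?**

She should use the conventional reading. She compares transcribed and untranscribed samples at equal loading and S1 dose, and attributes the transcription-dependent signal that RNase H abolishes to R-loops. Her observations meet that standard, and she has no reason to search for lingering gaps.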